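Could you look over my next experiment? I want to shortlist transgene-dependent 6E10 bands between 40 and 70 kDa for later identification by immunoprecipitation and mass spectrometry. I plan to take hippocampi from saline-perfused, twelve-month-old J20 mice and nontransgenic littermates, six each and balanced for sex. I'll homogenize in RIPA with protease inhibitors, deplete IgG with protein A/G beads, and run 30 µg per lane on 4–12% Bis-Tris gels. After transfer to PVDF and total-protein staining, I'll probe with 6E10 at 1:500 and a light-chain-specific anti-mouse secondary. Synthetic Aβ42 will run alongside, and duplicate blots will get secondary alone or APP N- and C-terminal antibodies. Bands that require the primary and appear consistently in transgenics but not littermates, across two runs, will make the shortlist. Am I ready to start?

The most obvious hazard between 40 and 70 kDa is endogenous mouse IgG, whose heavy chain runs near 50 kDa and can be detected by an anti-mouse secondary. Here, perfusion removes most blood, the beads remove much of the remaining IgG, and the light-chain-specific secondary should largely ignore any heavy chain left. Residual light chain runs near 25 kDa under reducing conditions, outside the window. Incompletely reduced antibody fragments would show up on the secondary-only blot.

Protein A/G shed from the beads is a subtler possibility, because it can migrate in this range and bind the primary antibody, giving a band that appears to require 6E10. However, both genotypes receive the same bead treatment, so such a band should also appear in littermates and be rejected. The same comparison handles cross-reaction with ordinary mouse proteins, which matters at a fairly generous 1:500 dilution.

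Band identity is another concern. The 6E10 epitope is present in human APP and several of its fragments as well as in Aβ, and J20 mice overexpress human APP. Detergents and electrophoresis can also create or break up Aβ assemblies. These effects would undermine a claim that a band is a native oligomer, but the aim is only to list transgene-dependent bands for later identification. An APP fragment is a legitimate candidate, and the terminal antibodies will help to flag it. Synthetic Aβ42 confirms that detection works without needing to serve as a size standard for oligomers.

Finally, RIPA will leave much of the plaque core insoluble, so the list will describe only extractable material. That is a reasonable scope, since immunoprecipitation also needs soluble material. Total-protein staining will reveal uneven loading or transfer that might mimic a genotype difference.

The risk of a misleading shortlist appears low, because each plausible artefact is either covered by a control or left for mass spectrometry to resolve. With fairly high confidence, the experiment can go ahead as planned.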